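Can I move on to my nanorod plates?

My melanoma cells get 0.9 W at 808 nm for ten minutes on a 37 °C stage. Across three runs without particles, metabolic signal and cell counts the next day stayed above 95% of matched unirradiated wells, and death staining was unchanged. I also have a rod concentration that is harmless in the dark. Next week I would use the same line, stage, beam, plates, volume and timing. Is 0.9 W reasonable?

Yes, go ahead at 0.9 W. A power needs rechecking when it was chosen at room temperature and is then used at 37 °C, because tolerance can drop three- to fivefold even if the medium barely warms. You measured survival directly at 37 °C, under the conditions you will be using, so that concern does not apply.

Load the cells, wash off free rods, and run the usual untreated, laser-only, rod-only and combined wells. If only the combined wells lose viability at 24 hours, you can attribute the loss to irradiating the rods.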